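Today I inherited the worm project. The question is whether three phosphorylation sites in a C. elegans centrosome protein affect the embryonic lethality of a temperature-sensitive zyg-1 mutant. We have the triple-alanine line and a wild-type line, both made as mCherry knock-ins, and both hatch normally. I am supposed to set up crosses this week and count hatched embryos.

My crosses have to wait for a line without mCherry. A tag can flip the direction of an interaction, and our wild-type knock-in cannot expose an effect confined to the mutant fusion. I will edit just the three codons into the untagged native gene, sequence all of it, and then cross, scoring hatching on both sides of the zyg-1 temperature limit. My concern rests on a single yeast allele and partly unpublished work. Testing both worm alleles with and without mCherry would show whether it applies.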